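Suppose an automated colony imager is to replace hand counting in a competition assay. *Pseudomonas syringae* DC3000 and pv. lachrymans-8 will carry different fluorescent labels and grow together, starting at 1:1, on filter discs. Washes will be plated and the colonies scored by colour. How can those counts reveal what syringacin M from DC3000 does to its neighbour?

Write the target count as N = G × S × B, for growth, survival of handling and the bacteriocin's effect. On undried discs B stays near 1, and mitomycin C can leave it there. Drying and regrowth lower B, probably by freeing the protein, but drying also lowers S.

An identically handled mixture containing the bacteriocin deletion mutant has B = 1. Provided mutant and producer rebound alike, G and S cancel:

B = N(with producer) / N(with mutant).

Therefore grow both mixtures for 16 hours, dry for 4 at 32.5% humidity, regrow until hour 48, and calculate this ratio beside that of undried controls.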